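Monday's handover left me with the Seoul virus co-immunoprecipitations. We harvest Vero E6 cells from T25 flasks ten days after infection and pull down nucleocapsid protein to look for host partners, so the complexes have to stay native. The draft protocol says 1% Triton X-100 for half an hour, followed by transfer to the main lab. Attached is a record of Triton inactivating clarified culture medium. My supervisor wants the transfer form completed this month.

The attachment concerns medium, whereas my tubes will hold a flask's worth of cells. I cannot cite it for them. Triton can leave hantavirus-infected cells infectious, and going harsher would be no cure, since unheated 1% SDS can fail too.

Heating would ruin the complexes, so my first choice is 30 minutes in 0.5% NP-40 at room temperature. The two mild detergents are not interchangeable here. I also have little basis for assuming success with Seoul virus, which makes the following work essential.

I will lyse replicate flasks at peak density in the minimum volume of finished pull-down buffer, inhibitors included. After two dilutions and 100-kDa spins, the retentates go onto fresh cells for nine days and a further passage. Immunostained plaque assays of those supernatants will give the verdict.

An infected flask treated with saline will show whether virus survives the handling. Lightly spiked, processed uninfected lysate will show whether leftover detergent hides it. If both grow and every treated flask is negative, I can submit the form and await approval.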